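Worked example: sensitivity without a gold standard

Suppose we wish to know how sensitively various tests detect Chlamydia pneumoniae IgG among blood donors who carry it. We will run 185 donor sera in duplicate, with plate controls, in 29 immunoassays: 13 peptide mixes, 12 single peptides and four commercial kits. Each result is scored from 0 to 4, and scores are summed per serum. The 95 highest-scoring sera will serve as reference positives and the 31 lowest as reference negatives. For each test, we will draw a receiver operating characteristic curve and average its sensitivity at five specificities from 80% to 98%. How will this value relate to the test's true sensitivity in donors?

Your reference sets leave out 59 of the 185 sera, and those are where the weakly positive donors will be. If roughly 70–80% of donors carry the antibody, you have about 140 carriers, of whom only the strongest 95 are counted. The missing third are the hardest to detect.

As a rough illustration, a test detecting 90% of your reference positives but 40% of the other 45 carriers has a true sensitivity of about 74%. To keep that gap below five points, it would need to detect about three quarters of the weak sera, which is unlikely given their low scores.

Each test also helps define its own reference. One assay in 29 contributes little, but 25 are peptide assays with probably overlapping antigens, so the ranking may favour them over the kits. Choosing the 31 quietest sera as negatives also lowers the cutoffs, and averaging across specificities does not undo that.

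Your value will overestimate sensitivity among all carriers, plausibly by 10–20 points. Report it as sensitivity for strongly reactive, consensus-positive sera. Then reanalyse all 185, leaving the evaluated assay and its close relatives out of the score, and show how sensitivity changes as the middle sera are counted as positive.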